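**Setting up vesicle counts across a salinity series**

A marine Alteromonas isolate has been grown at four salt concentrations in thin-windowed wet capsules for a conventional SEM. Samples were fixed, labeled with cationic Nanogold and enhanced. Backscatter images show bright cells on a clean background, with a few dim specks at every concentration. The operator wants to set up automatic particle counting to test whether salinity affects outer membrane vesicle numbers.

**Usual first attempt.** Most operators lower the detection threshold until the specks register. This admits noise and cannot recover vesicles that lack contrast.

**Likely cause.** Surface gold supplies enough metal to outline a bacterium but too little to show its vesicles reliably. A clean background therefore does not establish that they are scarce.

**Remedy.** Counterstain the membranes of freshly gold-enhanced samples, using a fume hood and chemically compatible capsules. Rinse with 0.15 M cacodylate containing 2 mM calcium chloride, pH 7.4. Incubate for 20 minutes in that buffer with 2% osmium tetroxide and 1.5% potassium ferricyanide. Continue with 20 minutes in filtered 1% thiocarbohydrazide, 30 minutes in 2% aqueous osmium tetroxide, a night at 4 °C in 2% uranyl acetate, and 2 minutes in 0.4% lead citrate. Wash in distilled water after every incubation, and image in about 10 mg/mL glucose.

**Verification.** Performance may vary with species and instrument, so check purified vesicles with and without counterstain. Set the threshold using those images and a stained medium blank. Counts represent only vesicles retained near the window.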